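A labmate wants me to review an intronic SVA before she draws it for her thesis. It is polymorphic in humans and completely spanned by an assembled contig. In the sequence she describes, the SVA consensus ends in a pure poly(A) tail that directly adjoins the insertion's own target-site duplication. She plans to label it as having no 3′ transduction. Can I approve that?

A hurried reviewer could mistake the duplication after the tail for a tiny transduction. But it is this insertion's own duplication, made at the landing site. Short transductions, which reach down to 9 bp in human SVAs, get missed when extra bases inside the duplications fall below a length cutoff. Here the tail contains only adenines and runs right to the boundary. Nothing has been filtered away, and I have no segment to compare with a source. I will approve her label of no 3′ transduction.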